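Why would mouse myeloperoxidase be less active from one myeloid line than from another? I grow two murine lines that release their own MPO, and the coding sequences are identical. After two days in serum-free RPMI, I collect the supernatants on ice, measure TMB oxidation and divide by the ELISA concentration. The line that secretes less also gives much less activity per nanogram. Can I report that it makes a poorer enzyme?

Not yet. Cells and illuminated medium produce hydrogen peroxide, which permanently disables MPO that your ELISA still counts. The damage varies between lines and is probably worst in weak secretors and without serum or pyruvate. Ice cannot undo it.

Repeat the experiment with catalase present while the cells secrete. Use complete medium, kept dark and renewed daily. Titrate from about 0.5 µM to one dose at which specific activity has levelled off in both lines. Rescue is known from only a few lines, so keep catalase-free flasks for comparison, plus MPO-negative cells with catalase for background. At harvest, add 50 nM catalase and 1 mM PMSF, centrifuge and store at −80°C.

Catalase would consume your assay's peroxide, so capture the MPO on plates coated with 2 µg/mL polyclonal anti-mouse MPO and wash before developing with TMB for 30–45 minutes. Run the ELISA in different wells, calibrate both with the same purified mouse MPO, and calculate 100 × active/total. Only a gap that survives saturating catalase suggests a poorer enzyme.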